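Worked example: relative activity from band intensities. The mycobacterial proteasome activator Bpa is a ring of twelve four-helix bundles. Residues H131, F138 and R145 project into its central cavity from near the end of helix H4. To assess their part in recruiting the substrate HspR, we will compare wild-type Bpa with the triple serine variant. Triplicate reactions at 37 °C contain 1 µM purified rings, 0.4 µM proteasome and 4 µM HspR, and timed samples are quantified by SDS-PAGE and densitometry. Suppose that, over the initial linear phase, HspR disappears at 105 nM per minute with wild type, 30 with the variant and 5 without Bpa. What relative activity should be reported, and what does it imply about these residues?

First subtract the degradation that occurs without Bpa. The Bpa-dependent rates are 105 − 5 = 100 nM per minute for wild type and 30 − 5 = 25 nM per minute for the variant, giving a ratio of 0.25.

Could the variant be slower simply because the serines have spoiled its fold? That would be a serious possibility if the original side chains packed within a bundle or between subunits. These point into the open cavity from near a helix end, where substitutions are usually well tolerated. The variant was also purified as rings, whose assembly requires folded bundles, and both reactions contain the same ring concentration. Misfolding is therefore an unlikely explanation for a fourfold loss.

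Report the variant as having 25% of wild-type activity, with the uncertainty calculated from the triplicates. H131, F138 and R145, taken together, are important but not essential for Bpa-dependent HspR degradation, consistent with a role in recruiting the substrate at the central cavity.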